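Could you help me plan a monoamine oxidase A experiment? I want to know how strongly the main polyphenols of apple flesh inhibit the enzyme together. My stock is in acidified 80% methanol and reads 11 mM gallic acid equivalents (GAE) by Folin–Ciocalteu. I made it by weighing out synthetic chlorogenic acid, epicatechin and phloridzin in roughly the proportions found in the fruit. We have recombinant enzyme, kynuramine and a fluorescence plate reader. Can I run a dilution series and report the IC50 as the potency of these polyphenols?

Yes, you can. That attribution becomes doubtful when a stock is extracted from apple flesh, because thaumatin-like protein survives acidified methanol and centrifugation, and the protein fraction itself inhibits monoamine oxidase A. You weighed out synthetic compounds, so apple protein had no way into your stock. An ordinary dose-response experiment will answer your question.

1. Prepare about ten threefold dilutions from fresh stock, protected from light. Keep the final methanol concentration equal in all wells, ideally at 1% or less, and confirm that the acid does not shift the buffer's pH.

2. Choose an enzyme amount and incubation time that give linear product formation. Use kynuramine near its Km and record the concentration, since the IC50 can depend on it.

3. Include a matched solvent control to define full activity, wells without enzyme to define background, and clorgyline as a reference inhibitor.

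4. Preincubate the enzyme with each dilution in triplicate for a fixed time at 37 °C. Start the reaction with kynuramine, stop it with NaOH, and read the 4-hydroxyquinoline product at about 310 nm excitation and 400 nm emission.

5. Add each dilution to a known amount of product under the same reading conditions. Polyphenols can absorb light in this range, so correct for any lost signal.

6. Subtract the backgrounds, express activity as a percentage of the solvent control, and fit a four-parameter logistic curve against log concentration. If inhibition never reaches half, report the IC50 as greater than your highest concentration.

7. Repeat with three independently weighed stocks, and give the IC50 with its confidence interval. State it in total molar concentration as well as GAE, and list the blend's proportions.

You can then report the result as the in vitro potency of this mixture of three polyphenols.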